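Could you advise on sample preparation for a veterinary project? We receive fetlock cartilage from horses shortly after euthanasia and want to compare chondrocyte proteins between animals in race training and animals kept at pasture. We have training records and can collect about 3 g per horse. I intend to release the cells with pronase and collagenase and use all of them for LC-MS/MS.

Add one step at collection: give the fragments 2 hours in 0.1% paraformaldehyde at 4°C, then rinse in PBS before either enzyme. Otherwise, living cells will remodel their proteins during isolation and blur any training effect. Speed and translation inhibitors fall short because signaling and breakdown persist. Cartilage fixed this gently remains digestible and yields approximately 7,000 quantifiable proteins, though you should verify performance in horses. Halve a few specimens, fix one half before digestion and the other afterward, and expect far less HMOX1 in those fixed first.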